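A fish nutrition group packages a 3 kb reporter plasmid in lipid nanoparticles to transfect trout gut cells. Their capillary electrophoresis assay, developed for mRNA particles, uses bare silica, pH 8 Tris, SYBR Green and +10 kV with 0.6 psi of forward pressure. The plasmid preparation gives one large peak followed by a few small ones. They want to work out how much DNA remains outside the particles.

Begin with what makes a peak. A stained species reaches a detector at distance L after

t = L / [v + (μ_eo + μ)E],

where v is the pressure-driven velocity, μ_eo the electroosmotic mobility, μ the species' own mobility and E the field.

The dye apparently enters intact particles, so both DNA populations fluoresce. At pH 8, both also have μ near −4 × 10⁻⁸ m²/V·s. Their arrival times therefore coincide, and one peak cannot establish complete encapsulation, even in an assay that resolves free mRNA.

The remedy is empirical, since charge alone does not predict it. Suppress electroosmosis with a one-minute dynamic neutral coating rinse, then apply −10 kV with 0.6 psi forward pressure. In a 50 µm, 40 cm capillary with L = 30 cm, expect free DNA around 2–3 minutes and particles around 4–7.5 minutes. Possibly they occupy different streamlines, making v unequal. Evidence is limited, so verify that added plasmid enlarges the early peak.

Finally, encapsulation dims fluorescence, so area shares overstate free DNA. Calibrate intact and propanol-disrupted aliquots against matrix-matched standards, correct for dilution, and calculate percent free = 100 × free concentration / total concentration.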